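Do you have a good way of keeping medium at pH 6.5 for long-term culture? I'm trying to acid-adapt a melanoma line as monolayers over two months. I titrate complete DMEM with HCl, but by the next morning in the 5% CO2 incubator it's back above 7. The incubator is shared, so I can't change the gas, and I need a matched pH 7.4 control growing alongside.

Lower the bicarbonate instead of adding HCl, because bicarbonate and CO2 set the final pH, and titrated medium drifts up as excess CO2 escapes.

Using bicarbonate-free DMEM powder, start with about 3 mM sodium bicarbonate (0.25 g/L) for pH 6.5 and 24 mM (2 g/L) for pH 7.4. Add 21 mM extra NaCl to the acidic medium to match osmolality. Serum shifts the pH, so first test 0 to 5 mM in complete medium, equilibrating overnight and measuring immediately while warm.

The acidic medium is weakly buffered, so keep cells subconfluent and feed every one or two days with pre-equilibrated medium. If it still drifts, add 10 mM each of PIPES and HEPES to both media and readjust. Step down over two weeks if the cells struggle.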